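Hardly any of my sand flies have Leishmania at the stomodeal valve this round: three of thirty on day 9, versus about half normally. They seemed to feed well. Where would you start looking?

I'd start with the parasite culture used for the feed, since good engorgement says little about how many infective parasites went in. First, though, check whether the 27 negative flies had parasites elsewhere in the midgut. If you didn't record that, dissect 10 to 15 remaining flies today and examine the whole gut.

Mostly empty guts suggest that infection never established or was lost with the blood remnants. The likeliest reason is a culture that was overgrown, underdosed or passaged too long. Go back to a low-passage stock and use log-phase promastigotes, typically a million per ml of blood. Check that the serum was heat-inactivated at 56 °C for 30 to 60 minutes and that the feeder stayed at or below 37 °C. Also confirm that unfed females were removed, as they can quietly dilute a good infection.

Plenty of midgut parasites with few at the valve suggests slow or stalled development. Put a logger beside the cage, aiming for your usual temperature, commonly 25 to 26 °C, since a cool incubator delays migration. Make sure fresh sucrose has been continuously available, then dissect again on days 12 to 14. If infections remain heavy but never reach the valve, suspect the parasite line again.

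Less likely is a change in the flies or their gut microbes. I'd pursue that if mortality rose, the guts contain obvious bacteria or yeast, or your antibiotic routine changed. Use clean feeders and fresh sugar, and return to the previous routine. When dissecting, draw the gut out gently with the head attached, because the valve is easily torn away.

Next round, feed the current culture and a fresh thaw side by side to the same batch of flies. Dissect about ten per group on day 2, after defecation around day 5, and on day 9 to locate the loss. If both fail under verified conditions, try parasites recently recovered from an animal, or another batch of flies.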